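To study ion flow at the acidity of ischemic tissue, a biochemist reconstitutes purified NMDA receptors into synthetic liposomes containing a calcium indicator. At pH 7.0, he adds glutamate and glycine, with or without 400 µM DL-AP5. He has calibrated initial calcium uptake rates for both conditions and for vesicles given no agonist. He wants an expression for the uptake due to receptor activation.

Begin with the routes by which calcium can enter. With agonists present, the rate is V = R + L, where R is flux through activated receptors and L is leak. If the antagonist blocks a fraction f of receptor flux, the rate becomes Vb = (1 − f)R + L. Subtraction gives R = (V − Vb)/f, provided that the drug changes no other route.

That condition can fail in neurons at about pH 6.6–7.2. Their acid-sensing ion channel 1a (ASIC1a) is potentiated by both glutamate and the L-isomer in DL-AP5, adding a term that need not cancel. Such experiments call for pure D-AP5 and an ASIC control.

Here the membranes consist of synthetic lipid and purified NMDA receptors. They contain no ASIC1a, so the extra term is zero despite the mild acidity, and the racemate is suitable.

He should check that Vb matches the rate without agonist, which indicates that f is close to one. He can then report R = V − Vb, averaged across independent liposome preparations.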